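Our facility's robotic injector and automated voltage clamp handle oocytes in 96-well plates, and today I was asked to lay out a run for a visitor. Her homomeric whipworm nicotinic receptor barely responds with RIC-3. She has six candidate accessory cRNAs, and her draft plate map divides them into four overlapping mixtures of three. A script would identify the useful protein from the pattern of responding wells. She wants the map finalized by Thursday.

Accessory proteins do not have additive effects in oocytes. Two that each restore current can give almost none when injected together. Her script assumes that any mixture containing a good helper will respond, so it could strike off the very protein she needs. More replicate wells would not repair that assumption.

I will redraw the map so that each test well receives receptor, RIC-3 and just one candidate, at 12.5 ng of each cRNA in 50 nL. NRA-2, NRA-4 and EMC-6 get 15 wells apiece, as do the RIC-3 baseline and a proven related receptor. Less promising candidates can go on a later plate with their own controls.

The robot will apply 100 µM acetylcholine to all groups on the same day, continuing to day three or beyond. I must check that its software does not discard responses of a few tens of nanoamperes.

Helper rankings are uncertain, so we will repeat the leader with another frog's oocytes. Then we can try extra proteins individually, retaining only those that outperform the leader alone.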